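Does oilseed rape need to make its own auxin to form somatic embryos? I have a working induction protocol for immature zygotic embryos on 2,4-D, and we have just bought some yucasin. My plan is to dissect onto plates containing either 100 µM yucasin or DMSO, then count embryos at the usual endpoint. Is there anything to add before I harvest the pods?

Best answer: Dissecting straight onto inhibitor is the usual design, but it can give you empty plates for the wrong reason. Freshly dissected Arabidopsis embryos can all die on yucasin, and dead tissue forms no embryos whatever its auxin requirement. Your DMSO plates could look perfect throughout.

In Arabidopsis, the remedy is one day on induction medium without yucasin. The lethality is a single laboratory's observation and may not apply to rape, so run a pilot:

1. Plate half your explants directly onto yucasin or matched DMSO.
2. Give the other half one day on ordinary induction medium, then move them to yucasin or DMSO. Transfer the controls too, so that handling is equal.
3. Record which explants grow and which bleach and arrest, separately from embryo counts.

If the delay improves survival, keep it for the main experiment. Then test several doses and choose one that lowers yield while leaving the tissue alive. Until you have confirmed survival, treat any count of zero as inconclusive.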